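With its gain set to zero, voice-altering software should make every repetition of a vowel sound alike in a speaker's headphones. Much of the variation can survive, probably through tracking and filtering errors, so speech corrections may wrongly seem independent of hearing.

Plant cells carrying a hormone-responsive luciferase plasmid make the light-producing enzyme even before hormone arrives. After an overnight rest, the accumulated enzyme probably drowns out most of the response. The mechanisms differ, but each nominal zero conceals something substantial.

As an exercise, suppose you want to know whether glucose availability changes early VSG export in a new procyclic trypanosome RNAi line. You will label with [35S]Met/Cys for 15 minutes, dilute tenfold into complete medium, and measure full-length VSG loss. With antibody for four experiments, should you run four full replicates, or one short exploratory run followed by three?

The solution starts from this plan's nominal zero, which is labeling after dilution. Like the gain setting or the withheld hormone, dilution expresses an intention whose effect must be measured. Some such lines incorporate label for up to 30 more minutes, disguising early export as a lag that four replicates would merely reproduce.

Choose the exploratory run. At both glucose levels, compare plain medium with medium containing cycloheximide at 10–100 µg/mL. Total the cellular and released VSG at 0, 5, 10, 20 and 30 minutes. Unless plain medium gives a steady total, begin all three replicate chases with the lowest dose that prevents the rise.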